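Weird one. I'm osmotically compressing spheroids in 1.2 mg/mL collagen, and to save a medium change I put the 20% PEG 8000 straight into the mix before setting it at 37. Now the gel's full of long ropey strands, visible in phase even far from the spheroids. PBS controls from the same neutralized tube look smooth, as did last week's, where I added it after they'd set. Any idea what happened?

The PEG most likely bundled the collagen as it assembled. At 20%, PEG 8000 coils fill roughly the whole solution volume, crowding collagen into long, thick ropes even at 37 °C. Once set, the network is largely locked in, which fits last week's smooth gels.

Go back to setting for 30 to 60 minutes at 37 °C, then adding PEG medium, allowing for the gel volume in the final concentration. I'd recast this batch, since washing won't undo the bundles, and their effect on stiffness and invasion would confound compression. To confirm, cast cell-free drops with PEG added before or after setting.

PEG 8000 also enters the gel and can penetrate spheroids. If you want compression of the whole spheroid, consider large dextran (500 kDa to 2 MDa), again added after setting.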